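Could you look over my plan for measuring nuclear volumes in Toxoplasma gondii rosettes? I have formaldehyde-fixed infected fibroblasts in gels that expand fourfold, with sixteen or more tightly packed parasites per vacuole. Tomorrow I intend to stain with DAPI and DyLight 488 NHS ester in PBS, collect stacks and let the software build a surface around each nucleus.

A quick segmentation could report touching nuclei as one oversized nucleus, and ester in plain PBS would mostly emphasise dense organelles. In Plasmodium, adding 3% BSA to the dye solution reveals cell and nuclear boundaries instead.

Toxoplasma needs its own validation, so split a gel and stain at 10 µg/mL for 2.5 hours, with and without BSA. If BSA produces nuclear rims, subtract that channel from DAPI before automatic thresholding. Confirm that neighbours separate without losing their interiors, then divide the DNA-based volumes by 64 to correct for fourfold expansion.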